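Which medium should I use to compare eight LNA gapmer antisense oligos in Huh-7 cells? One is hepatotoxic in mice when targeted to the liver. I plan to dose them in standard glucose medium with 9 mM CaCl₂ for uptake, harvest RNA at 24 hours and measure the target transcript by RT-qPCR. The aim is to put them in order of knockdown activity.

Your standard medium is suitable. The choice of sugar matters when you measure toxicity over two or more days: in Huh-7 cells dosed with calcium, one gapmer with a hepatotoxic liver-targeted form causes much less death in glucose than in galactose. You are ranking knockdown at 24 hours, and calcium-enriched glucose medium works for that purpose in these cells. Normalize the target transcript to a stable reference gene, express it relative to untreated cells, and rank all eight oligos at matched doses as planned.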